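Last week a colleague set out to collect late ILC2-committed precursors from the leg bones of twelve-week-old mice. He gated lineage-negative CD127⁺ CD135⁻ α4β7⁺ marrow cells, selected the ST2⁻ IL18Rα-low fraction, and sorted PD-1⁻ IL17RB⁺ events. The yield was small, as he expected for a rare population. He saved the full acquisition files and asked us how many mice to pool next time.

Small yields like this arise when gates combine features from opposite ends of a developmental pathway. High α4β7 belongs to uncommitted progenitors and wanes with the onset of IL17RB. Low IL18Rα belongs to maturing cells that have already gained ST2. The late precursor sits between these states, so each of those two gates rejects most of the cells he wants.

Before using more animals, he should reanalyze his files. From live Lin⁻ CD127⁺ CD135⁻ singlets, he should go directly to ST2⁻ IL18Rα⁺ cells and then to PD-1⁻ IL17RB⁺ cells, with no restriction on α4β7. Fluorescence-minus-one controls should set the boundaries. Adding back each old gate separately will show how much it removed, and the corrected count will tell him how much marrow he needs.

The evidence behind this staging is narrow, so his next sort deserves a functional check. Five days on OP9-DL1 stroma with 20 ng/ml IL-7 and 50 ng/ml SCF should produce mainly CD25⁺ ICOS-high ILC2s, although that would not prove every starting cell was committed.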